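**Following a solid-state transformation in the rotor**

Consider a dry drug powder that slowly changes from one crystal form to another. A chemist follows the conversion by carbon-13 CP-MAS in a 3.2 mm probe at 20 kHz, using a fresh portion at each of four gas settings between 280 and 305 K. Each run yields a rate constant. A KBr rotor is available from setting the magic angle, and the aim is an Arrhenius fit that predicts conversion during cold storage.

Such rate constants come from a powder warmed by air friction, while the logged temperatures come from a sensor in the gas. The difference can vary from one setting to the next, so the temperature axis must be measured.

The convenient choice is the ⁷⁹Br T1 of KBr. Around room temperature, however, it responds by only about 0.5% per kelvin, and its calibration ends near 296 K. It can differ from the bromine shift thermometer by roughly 10 K and make an interval look half again as wide as it is. The activation energy then comes out about a third too low. Neither a smooth curve nor agreement with the set-point interval excludes this.

A sound calibration therefore uses three readings.

1. Work at three or more of the experimental settings, keeping the spinning rate and gas flows unchanged.
2. Measure T1 in seconds and solve T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶ for T in kelvin.
3. Measure the bromine shift in ppm, remove field drift, and apply T = T_ref − (δ − δ_ref)/0.025. The reference values come from slow spinning at a known temperature.
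4. Substitute a sealed rotor of neat methanol. With Δ as the distance in ppm between its two proton lines, T = 409.0 − 36.54Δ − 21.85Δ², valid over about 180–330 K.
5. Examine absolute temperatures and intervals as separate questions. Use methanol's scale when a second method reproduces its interval within about 1–2 K, and leave any outlier out. When no two agree, fit on all scales and state the range.
6. Report the scale chosen and how far the others departed from it.

External standards do not capture radiofrequency heating specific to the sample. Evidence on the KBr disagreement is also mixed across laboratories, so readers should make this comparison on their own instrument and never borrow a correction.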